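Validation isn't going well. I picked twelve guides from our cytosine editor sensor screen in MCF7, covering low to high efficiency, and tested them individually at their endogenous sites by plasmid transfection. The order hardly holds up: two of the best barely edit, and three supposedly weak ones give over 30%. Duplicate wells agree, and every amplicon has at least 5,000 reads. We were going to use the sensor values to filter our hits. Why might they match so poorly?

My best bet is that the two assays differ in delivery and chromatin. A sensor reports on an integrated copy of the target, usually in selected cells with prolonged editor exposure. Your validation gives a short pulse at the native locus, in a line that transfects unevenly. Agreeing duplicates and 5,000 reads make sampling noise unlikely, but both wells probably share a plasmid prep.

The two disappointing guides may target poorly accessible sites, or their plasmids may deliver badly. Sequence the plasmids, compare transfection with a fluorescent marker, and check your untreated amplicons for MCF7 variants in the protospacer or PAM. Public MCF7 ATAC-seq data will show whether those sites are closed.

The three unexpectedly good guides make me suspect their sensor values, because poor transfection can't explain over 30% editing. Lentiviral recombination can uncouple guides from their targets, while synthesis errors or low cell coverage can distort individual measurements. Recalculate using only reads with a perfect spacer and its matching sensor, if your sequencing covers both, and inspect counts and replicate agreement. Also check whether these guides dropped out, since a harmful endogenous edit can remove the cells that edit best. An early time point reduces that bias.

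If the editor was constitutive and you harvested around three weeks or later, sensor values may also be low and noisy despite good coverage, possibly because cells with little editor activity take over. The timing in MCF7 is uncertain, so check any earlier harvests, starting with days 10 to 17. Pool reads within each replicate across days when editing is near its peak and replicates agree.

Start with that reanalysis, making sure both assays score the same cytosine in the same way and use the same editor. Then put the twelve guides into the screening editor line by lentivirus at low MOI, using the original sensor constructs, selection and timing. Sequence the sensor and endogenous site from the same DNA at about days 7 and 14 and at the screen endpoint. If editing falls by the endpoint, the harvest was too late. Otherwise, if the ranking returns, transfection was the problem. If the individual sensors disagree with their pooled values, the screen measurement was. If the sensors reproduce but the native sites still differ, locus context is the likely explanation.

Meanwhile, don't discard hits for low sensor editing, as that would have cost you three working guides. Prioritize reproducible phenotypes and agreement between guides, then confirm endogenous editing for those you pursue.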